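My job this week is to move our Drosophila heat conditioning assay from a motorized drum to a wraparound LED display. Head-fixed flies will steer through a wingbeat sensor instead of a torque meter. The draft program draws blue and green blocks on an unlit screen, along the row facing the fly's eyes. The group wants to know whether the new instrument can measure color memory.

A quick trial could wrongly condemn the instrument. On black, eye-level colors can yield almost no memory while discrimination and heat avoidance look normal. I will center the blocks 20° above the eye's equator, which is 0.364 times the display radius above the eye. I will also level each head, since upward pitch subtracts from that angle in front. The optimum may differ on this display, so I will compare elevations in separate flies, using (safe time − punished time)/total time with the heat off, and confirm my choice in fresh ones.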